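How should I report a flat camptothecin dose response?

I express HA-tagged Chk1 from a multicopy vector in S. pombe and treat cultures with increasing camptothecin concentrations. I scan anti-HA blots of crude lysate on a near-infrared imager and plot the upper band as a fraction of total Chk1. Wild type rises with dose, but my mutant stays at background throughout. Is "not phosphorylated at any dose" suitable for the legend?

The multicopy vector is what stands out. It leaves a smaller fraction of Chk1 shifted than an integrated gene would, so a mutant with a weakened response can sit below background at every dose. Each point on your curve shares that limitation, whichever imager you use. The rising control shows only that you can measure wild-type levels.

Before writing the legend, concentrate the protein and probe for the phosphate itself.

Set up the mutant, wild type, S345A and empty vector with solvent alone or camptothecin, using a dose and time that give a strong wild-type signal. Disrupt the cells by bead-beating in chilled buffer (10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF, 2 mM DTT, orthovanadate and protease inhibitors), and clarify with a slow spin.

For each sample, tumble 10 mg of protein in 500 µL with mouse anti-HA for an hour at 4°C. Check the supernatant in a pilot to find how much antibody depletes Chk1. Add 50 µL of protein A beads for a second hour, rinse them three times with lysis buffer, and boil for five minutes in 120 µL of 2× Laemmli. Run duplicate 8% gels with 55 µL per lane. One membrane gets antibody to S. pombe Chk1 phospho-S345, and the other gets rabbit anti-HA.

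If a drug-induced phospho-band appears reproducibly, even faintly, your mutant is phosphorylated. If none appears, write "no detectable S345 phosphorylation" for that dose, provided that HA recovery resembles wild type, wild type responds, and the negative controls show no phospho-band. A poor pull-down needs repeating, and this antibody cannot speak for other sites.

The sensitivity gain has not been quantified, so dilute your wild-type sample to see where detection fails. Also test checkpoint delay, since a working checkpoint should make you wary of a negative blot.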